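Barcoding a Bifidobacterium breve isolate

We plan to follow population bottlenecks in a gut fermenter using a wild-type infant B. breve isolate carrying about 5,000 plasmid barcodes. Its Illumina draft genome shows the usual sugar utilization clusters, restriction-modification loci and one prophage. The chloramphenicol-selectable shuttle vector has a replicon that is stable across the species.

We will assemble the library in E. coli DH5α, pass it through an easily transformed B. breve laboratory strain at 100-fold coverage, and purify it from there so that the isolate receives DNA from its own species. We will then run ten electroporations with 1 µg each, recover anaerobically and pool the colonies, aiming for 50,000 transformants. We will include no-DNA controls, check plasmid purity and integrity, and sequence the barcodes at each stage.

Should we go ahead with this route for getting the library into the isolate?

The restriction-modification loci in your draft genome matter more here than the species name. These systems vary widely between B. breve strains, and a plasmid carries the methylation pattern of its last host. Passage through the laboratory strain will protect only the sites that strain methylates, so your isolate may still treat the library as foreign. A strain may also be easy to transform precisely because it has few active systems, in which case it would have little protection to pass on.

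The other obvious worries look smaller. The replicon is stable across the species, so failure to replicate is unlikely. Passage at 100-fold coverage should preserve a reasonably even library, and a single prophage gives no particular reason to expect poor transformation. Your no-DNA controls will reveal background resistance. However, purity and integrity checks say nothing about whether the DNA will be cut on entry, and barcode sequencing will show the loss only after it has happened.

You need 5,000 transformants per microgram to reach ten colonies per barcode. An active restriction system with several unprotected sites in the vector could cut your yield by orders of magnitude. If you recovered only 500 colonies in total, you would have at most a tenth of your barcodes, creating a severe bottleneck before the fermenter had started. I can't tell from Illumina data whether those systems are active, but a mismatch is likely enough that I wouldn't rely on this route.

I would instead match the DNA to the isolate itself. Get its methylation motifs by PacBio or nanopore sequencing of native DNA, then remove those motifs from the vector and barcode design before assembling the library. Any sites that can't be changed should be protected by expressing the corresponding methyltransferases from the isolate in a suitable E. coli host. That should make the laboratory strain unnecessary.

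Before scaling up, run one 1 µg electroporation with the redesigned vector, and build the library once you are getting about 5,000 colonies or more.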